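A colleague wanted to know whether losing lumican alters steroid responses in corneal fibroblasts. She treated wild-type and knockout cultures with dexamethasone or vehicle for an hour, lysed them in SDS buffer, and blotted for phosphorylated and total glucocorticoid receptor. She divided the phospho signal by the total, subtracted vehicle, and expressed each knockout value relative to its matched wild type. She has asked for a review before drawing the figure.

Her calculation is appropriate. Phospho/total can mislead in a matrix knockout when the ligand is confined outside the cell. In that case only receptors on the plasma membrane can respond, and their number may change even though the total does not.

Dexamethasone, however, crosses the membrane and binds the glucocorticoid receptor in the cytoplasm. Access to this receptor does not depend on its delivery to the surface, so surface labeling would supply no meaningful denominator. Her SDS lysis also recovers both cytoplasmic and nuclear receptor, which keeps movement into the nucleus from distorting the ratio.

She should go ahead with the figure, plotting the vehicle-subtracted phospho/total value from each independent experiment with the mean and its uncertainty. The ordinary blot checks apply: bands should fall within the linear range, and total receptor should be shown against a loading control. The legend can describe the result as dexamethasone-induced phosphorylation at the site her antibody recognizes. She needs no additional dishes to make that comparison.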